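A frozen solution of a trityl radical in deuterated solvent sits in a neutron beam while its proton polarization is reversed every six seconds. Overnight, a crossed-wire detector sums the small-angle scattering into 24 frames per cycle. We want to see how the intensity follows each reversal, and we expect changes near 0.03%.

Each frame contains static scattering, the polarization signal and any detector modulation locked to the framing. That modulation can rival the signal, because it spreads from leaked beam along the wires into low Q. Forming Z = I − ⟨I⟩, with ⟨I⟩ the cycle mean, removes only the static term, so Z(sample) = signal + modulation. Solvent measured with identical cycling, framing and geometry gives Z(blank) = modulation, if the detector is stable. On a common scale, the signal is therefore Z(sample) − Z(blank). Do not normalize frames by a beam spot, where the same modulation imitates changing transmission.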